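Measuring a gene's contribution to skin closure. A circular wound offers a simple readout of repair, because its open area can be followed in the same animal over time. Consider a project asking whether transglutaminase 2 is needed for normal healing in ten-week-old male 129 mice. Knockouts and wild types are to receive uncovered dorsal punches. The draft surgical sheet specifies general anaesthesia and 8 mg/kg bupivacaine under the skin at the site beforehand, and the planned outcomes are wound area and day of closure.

The most consequential choice in this design is the local anaesthetic. In such mice, bupivacaine at the wound site slows early closure. Wounds remain larger for about five days and then finish on schedule, so the effect is easily overlooked. Because a drug can affect genotypes unequally, giving it to all animals does not ensure a fair comparison. It can hide an early genotype gap of roughly a fifth of the original wound area, and daily measurement alone will not bring that gap back.

The experiment should proceed as follows.

1. Replace the bupivacaine with sterile 0.9% saline, and wound under general anaesthesia.
2. Settle pain relief and monitoring with the veterinarian, and apply them identically to all groups. Masking by substitute analgesics is untested and remains a possibility.
3. Wound both genotypes in the same sessions, matched for age, sex and strain. Background matters, since this knockout shows no detectable delay on C57BL/6 even without the drug.
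4. Photograph each wound immediately and then daily from a fixed distance.
5. With genotype concealed, measure each area and divide it by that wound's day 0 area.
6. Calculate each animal's area under the curve for days 0–5 by adding the values for days 1–4 to half the values for days 0 and 5. Compare this separately from the full course.

Suppressed cytokine production by inflammatory cells is one possible cause of the slowing, as are local toxicity and altered nerve signalling. Omitting the drug works whichever is responsible.

Findings with bupivacaine differ between laboratories, so the investigator should also randomise concurrent wild types to drug or saline and measure them on days 0–5. Slower closure with the drug is expected and signals a risk of masking. Closely matching curves reduce that risk without excluding it. With either outcome, the gene's role should be judged from the saline-injected genotypes, beginning with their first five days.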